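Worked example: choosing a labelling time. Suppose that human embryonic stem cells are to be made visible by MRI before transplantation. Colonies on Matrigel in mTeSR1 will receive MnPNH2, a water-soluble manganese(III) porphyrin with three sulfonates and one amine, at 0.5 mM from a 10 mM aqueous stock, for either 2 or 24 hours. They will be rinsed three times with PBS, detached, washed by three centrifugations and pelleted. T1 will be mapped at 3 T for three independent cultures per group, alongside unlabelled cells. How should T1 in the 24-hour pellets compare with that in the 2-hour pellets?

Let's start with what shortens T1. Manganese(III) porphyrin is paramagnetic and remains an effective relaxation agent at 3 T, so the pellet's relaxation rate, 1/T1, rises roughly in proportion to the amount retained. After three rinses and three centrifugations, we should be measuring mostly agent held in or on the cells. A water-soluble, sulfonated porphyrin crosses membranes slowly and probably enters largely by endocytosis, so we expect loading to continue well beyond 2 hours.

Could a day at 0.5 mM kill the cells? To erase the difference, toxicity would have to leave much of the pellet leaky and unable to hold its label. But the manganese is tightly bound in the ring, so this is very different from giving 0.5 mM free manganese, and the sulfonates limit partitioning into membranes. The stock dilutes the medium by only 5%, which is a mild osmotic change. Dead stem cells also tend to detach and rinse away, so modest losses would give us a smaller pellet with much the same T1.

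We might also wonder whether the extra agent becomes hidden in endosomes, where limited water exchange lowers its relaxivity. That can make the gain less than proportional to uptake, but relaxivity would have to fall as fast as loading rises to cancel it. Diminishing returns are much more likely.

So we expect the 24-hour pellets to have a shorter T1 than the 2-hour pellets, with both shorter than unlabelled cells, and to look brightest on T1-weighted images. We should compare the increases in 1/T1 over the unlabelled pellets, expecting well under a twelvefold gain from twelve times the exposure. Of the two times, 24 hours is the better choice for contrast.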